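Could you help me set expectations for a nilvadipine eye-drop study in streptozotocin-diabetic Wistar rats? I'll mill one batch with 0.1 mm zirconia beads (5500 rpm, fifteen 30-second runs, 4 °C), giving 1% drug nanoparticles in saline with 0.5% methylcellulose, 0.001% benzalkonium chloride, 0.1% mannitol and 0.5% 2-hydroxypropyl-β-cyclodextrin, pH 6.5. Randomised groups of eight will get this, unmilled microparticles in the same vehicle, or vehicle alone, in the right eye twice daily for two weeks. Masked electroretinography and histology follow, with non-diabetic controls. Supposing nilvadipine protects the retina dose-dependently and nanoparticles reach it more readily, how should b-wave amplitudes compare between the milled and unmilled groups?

I first wonder whether one batch stays nanoparticulate for two weeks. Assuming 100 nm particles, a density excess of 0.3 g/mL and twice water's viscosity, I estimate settling at roughly 0.1 mm a day, which diffusion and handling easily offset. Clumping or ripening could speed that up, but methylcellulose hinders aggregation and nilvadipine's low solubility slows ripening. Much of the drug would have to become micron-sized early on to erase the advantage, which seems unlikely. Unmilled 5 µm particles would settle roughly 7 mm an hour, so I would shake both bottles before dosing and protect them from light.

Could cyclodextrin make the formulations equivalent by dissolving the drug? There is roughly 3.5 mM cyclodextrin against 26 mM nilvadipine. Even perfect one-to-one binding would dissolve only about 14%, and the real fraction will be much lower. Most drug stays solid, so size still matters during the few minutes before tears clear it.

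Could both treatments saturate protection? A 5 µL drop holds about 50 µg, but only a tiny fraction reaches the retina, and coarse particles dissolve slowly and clear quickly. I doubt the unmilled drops would reach that ceiling.

On your assumptions, I expect larger b-waves in the treated eyes of the milled group. The likely order is non-diabetic highest, then milled, then unmilled, with vehicle lowest and unmilled possibly close to it. The size of the gap will depend on how large a deficit the diabetic controls have developed by the time of recording.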